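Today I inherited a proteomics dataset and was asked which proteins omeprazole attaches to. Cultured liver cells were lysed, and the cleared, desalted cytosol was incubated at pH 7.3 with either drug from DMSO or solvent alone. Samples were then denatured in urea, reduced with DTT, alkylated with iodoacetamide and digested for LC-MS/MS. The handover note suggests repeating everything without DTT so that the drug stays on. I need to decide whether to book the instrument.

I should search the existing reduced samples for drug on cysteine before repeating anything. The note assumes a disulfide, which is expected after acid activation, but this incubation had no acid step or acidic compartment. Under neutral conditions omeprazole can attach in a way that survives DTT, probably as a benzimidazole C2 thioether. Reduction would have ended the reaction while leaving those cysteines blocked.

I'll make carbamidomethylation variable and add +146.05 Da, the calculated methoxybenzimidazolyl shift. Because the structure is unsettled, I'll also calculate two-ring adducts and run an open search, watching for a shift about 2 Da heavier. A credible hit needs fragments that locate it on cysteine, and it must be absent from solvent controls.

Evidence across proteins is thin, so I'll check good candidates in purified form, measuring activity and thiols before and after 15 minutes with 5 mM DTT and desalting. Failure of both to return would support a stable adduct. An unreduced run could still reveal disulfide-linked targets, but these files may already contain useful answers.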